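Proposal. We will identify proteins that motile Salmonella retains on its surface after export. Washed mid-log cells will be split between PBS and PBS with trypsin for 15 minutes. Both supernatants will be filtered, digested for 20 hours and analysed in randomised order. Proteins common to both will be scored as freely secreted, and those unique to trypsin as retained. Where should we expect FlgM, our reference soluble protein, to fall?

Review. Instrument drift would ordinarily be my first question, but randomising the run order deals with it.

My concern is that the untreated half stands in for secretion in the treated half. Wherever an intervention on live cells can influence release or recovery, that substitution may fail, and material that was free gets credited to the structure being probed.

One would naturally put FlgM in both samples. In fact, expect it mainly or solely with trypsin, because washed cells give almost no detectable FlgM during a short wait in buffer. This direction rests on limited observations, and its strength varies with strain. Your scheme would call the reference soluble protein retained, and might do the same to other secreted proteins. Whether export, liberation from cells or handling is responsible remains open.

The proposal should state that trypsin-only detection does not demonstrate surface retention, despite the matched digestion. Assign anchored, secreted and cytoplasmic classes beforehand, monitor lysis with ribosomal proteins and elongation factor Tu, and call the FlgM result protease-dependent recovery. Because retention is your actual question, add three checks, though none is yet proven here. Intact protein spiked into a control before cell removal should expose handling losses. Inactivated trypsin should show whether cleavage is required. Immunoblots of pellets and supernatants should show where FlgM lies before and after treatment.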